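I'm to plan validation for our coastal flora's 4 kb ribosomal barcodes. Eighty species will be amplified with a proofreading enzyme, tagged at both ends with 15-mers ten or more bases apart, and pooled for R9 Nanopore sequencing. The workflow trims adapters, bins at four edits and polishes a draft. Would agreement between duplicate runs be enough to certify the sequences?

Polymerase mistakes are what people will ask about, but proofreading should make them negligible in a consensus.

What bothers me is that both replicates pass through the same tolerant reading of unreliable labels. If that step confuses sources, it can confuse them twice, and repetition won't remove the bias.

My sea holly bin could collect other species' reads in both runs. Agreement might certify shared mistakes, while disagreement would look like ordinary Nanopore noise. With these tags, four edits costs roughly tenfold in average error, from 0.2% to 2%, probably through mixed bins. That estimate is narrowly based, but I can't count on polishing to save me.

I'll spend the second run on depth at two edits, both tags required, aiming for 100-plus filtered reads and certifying nothing under 30. Validation will mean searching every bin for other pool members and getting Illumina references for a few deep specimens. Repeated draws of 30, 100 and 300 reads from those should show where accuracy flattens, and whether I need a third run.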